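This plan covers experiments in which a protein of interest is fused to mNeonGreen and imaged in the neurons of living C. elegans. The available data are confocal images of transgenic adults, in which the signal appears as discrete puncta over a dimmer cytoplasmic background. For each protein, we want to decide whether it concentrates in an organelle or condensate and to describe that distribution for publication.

Before interpreting any puncta, we will image the tag alone and rebuild the fusion with a different fluorophore. Despite being monomeric in vitro, mNeonGreen can form largely immobile foci by itself in neuronal cell bodies. These are prominent with multicopy expression and weaker but still present at single copy, so lowering the dose or moving the tag cannot settle the question.

1. The tag-only strain will match the fusion in promoter, expression level, neurons and age. We will compare the size and frequency of foci in unsaturated images.

2. The replacement tag will be monomeric EYFP (mEYFP), which stays diffuse even when overexpressed. We will confirm its A206K substitution, because ordinary EYFP forms some foci. We will avoid mCherry, which also aggregates. Both fusions will be compared at similar expression, ideally at single copy or the endogenous locus.

3. We will photobleach foci and diffuse regions in about ten animals per condition, starting with 200 ms at full power and 45 seconds of recording. Settings will be adjusted until the diffuse control clearly bleaches and recovers. After correction for background and imaging losses, recovery equals (final − postbleach)/(prebleach − postbleach). Recovery of roughly a third or less would suggest solid aggregates, although genuine stable structures can behave similarly.

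4. A lysosomal marker will test for accumulation of the tag in lysosomes. Foci visible with mEYFP are unlikely to be lysosomal, since acid quenches it.

We will accept puncta that survive the swap at near-native expression, are absent from the tag-only control and agree with a compartment marker or antibody. All others will be reported as possible tag aggregates. Diffuse signal will not be taken to exclude nonfluorescent aggregates.

Evidence for this artefact is limited to unfused tags in young adult head neurons, so each fusion will be judged against its own controls.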